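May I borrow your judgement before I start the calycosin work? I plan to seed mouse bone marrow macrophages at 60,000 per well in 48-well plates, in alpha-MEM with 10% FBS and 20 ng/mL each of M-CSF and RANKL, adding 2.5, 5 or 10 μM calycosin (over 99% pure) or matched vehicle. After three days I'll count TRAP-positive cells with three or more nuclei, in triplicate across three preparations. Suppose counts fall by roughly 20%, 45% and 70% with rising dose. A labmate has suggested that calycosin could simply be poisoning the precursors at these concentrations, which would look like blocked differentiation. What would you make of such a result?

I'll start with the exposure. Calycosin is about 284 g/mol, so 10 μM is roughly 2.8 μg/mL, and the few tens of micromolar albumin supplied by the serum will bind some of that. Isoflavones of this kind generally need several tens of micromolar or more to kill cultured cells. Your supposed effect starts at 2.5 μM and is half complete near 6 μM, roughly an order of magnitude lower. Impurities would total only around 0.1 μM at most, and the vehicle is matched.

How much killing would your labmate's explanation need? Fusion depends on neighbours, so if counts scale roughly with the square or cube of density, a 70% fall requires losing about a third to a half of the precursors. That would visibly thin the wells, and I think it unlikely at these doses.

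I also wonder about timing. Fusion is usually getting under way around day three, so a delay of perhaps a day could lower counts considerably. That would still be inhibition of osteoclast formation, although I wouldn't describe it as a permanent block.

I would read the result as dose-dependent inhibition of RANKL-driven osteoclast formation, with half inhibition at roughly 6 μM, and go ahead as planned. I expect the treated wells to remain well populated with cells that have stayed mononuclear. Noting total nuclei in the fields you already score would answer your labmate directly.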